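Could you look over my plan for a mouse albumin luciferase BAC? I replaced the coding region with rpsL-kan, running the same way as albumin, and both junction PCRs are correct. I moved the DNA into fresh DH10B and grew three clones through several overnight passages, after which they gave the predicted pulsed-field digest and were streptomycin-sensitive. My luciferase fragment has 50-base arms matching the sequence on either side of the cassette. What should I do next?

Go ahead with the exchange using the clones you have.

Cassette direction becomes a concern when the intermediate cannot be recovered or maintained in E. coli. That happens at human transthyretin, where the cassette should oppose the gene, and it is the reason to try both directions at an untested locus. Your clones, however, kept the right digest and streptomycin sensitivity after retransformation and passaging. They are already stable, so a reversed version would gain you nothing.

1. Freeze a stock of each clone.
2. Reintroduce the recombineering plasmid into one, grow it at the plasmid's permissive temperature, and induce the recombination functions.
3. Electroporate the luciferase fragment, designed to read in albumin's direction. Include a control without DNA.
4. Recover the cells and select with streptomycin plus the backbone antibiotic.
5. Screen both new junctions by PCR, since mutations in rpsL can also produce resistant colonies.
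6. Retransform a positive BAC to remove leftover intermediate, and confirm kanamycin sensitivity.
7. Repeat the digest, then sequence the luciferase insert and its junctions.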